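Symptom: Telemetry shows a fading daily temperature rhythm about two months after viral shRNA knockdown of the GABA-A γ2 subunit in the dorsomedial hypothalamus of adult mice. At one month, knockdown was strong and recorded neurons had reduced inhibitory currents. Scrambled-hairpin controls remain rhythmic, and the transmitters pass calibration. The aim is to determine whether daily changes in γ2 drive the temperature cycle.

Possible cause: The neurons may be dying. Sustained loss of inhibition in adults can look like simple activation at four weeks and become a lesion by eight to twelve. Repeating the recordings will not settle this, because electrodes sample only survivors. A flat rhythm cannot distinguish dead cells from living, unresponsive ones.

Action:

1. Look up the region's lesion phenotype. If it resembles yours, treat cell loss as a leading explanation.

2. Verify survival through the endpoint. This is the most important check. Collect brains at roughly four, eight and twelve weeks, stain for cleaved caspase-3, and count neurons with a marker independent of the viral reporter. Counts matter because cells already cleared leave no caspase signal. Compare scrambled-hairpin and uninjected mice to detect vector toxicity.

3. Align the telemetry with the histology. Changes that precede degeneration may reflect signaling. Once neurons die, the phenotype cannot be assigned specifically to it.

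4. Test the rhythm by replacement. In adults, pair knockdown with a constantly expressed, hairpin-resistant γ2 copy, or inject Cre into floxed mice carrying a Cre-activated constitutive copy. Avoid substituting a developmental manipulation, where compensation may hide both cell death and the phenotype.

5. Validate the replacement. Protein should be near normal and constant across four times of day, inhibitory currents should persist without a day–night difference, and cells should survive to the end. A flattened temperature cycle then supports a role for rhythmic γ2.

6. To separate responsiveness from mean activity, clamp activity low with Kir2.1 and high with NaChBac. Check survival in each, and compare c-Fos before and after a stimulus that normally recruits these cells.

Limits: Chronic excitation does not always kill. The evidence for degeneration is largely qualitative and concerns γ2 deletion in the paraventricular hypothalamus, with excitotoxicity only inferred. Your own histology must establish whether and when it happens here.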